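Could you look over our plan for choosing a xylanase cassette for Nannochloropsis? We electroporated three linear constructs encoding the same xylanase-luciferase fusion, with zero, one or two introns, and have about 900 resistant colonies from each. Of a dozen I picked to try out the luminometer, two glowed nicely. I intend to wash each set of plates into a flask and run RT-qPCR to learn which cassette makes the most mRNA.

Only two of your twelve colonies glowed. If that is typical, your flasks will mostly hold non-expressers. As a working model, pool signal is f × m + b, where f is the fraction expressing, m is their mean level and b is background. When background dominates, mRNA ratios shrink toward one, however many colonies you pool. A sensitive luciferase assay suffers less.

This warning rests on thin evidence from Chlamydomonas, where expressing fractions run from under 5% to about 80% and labs' results are mixed. Check it in your alga by screening before you extract.

1. Randomly pick equal numbers, initially about 160 per cassette, into 200 µL of your usual medium. Grow for three days, or longer if needed.
2. Read luciferase, subtract the untransformed parent's signal, and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Record the fraction above background.
3. If few express, keep the best five per cassette. Finding five takes about 5/f colonies, so enlarge all screens equally if one falls short. If most clones of every cassette express, enrichment may be unnecessary.
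4. Expand the clones separately and retest them, since expression can fade quickly.
5. Pool equal cell numbers and prepare DNase-treated RNA. Each pool is one biological sample, so replicate with independent transformations.
6. Calculate ΔCq as transgene Cq minus reference Cq, subtract the intronless cassette's ΔCq to get ΔΔCq, and report 2^(−ΔΔCq).
7. Scrape together each cassette's remaining colonies, grow them overnight, and read luciferase.

Confirm that amplification is well clear of parental and no-reverse-transcriptase controls, and that mRNA tracks activity in the same cultures. Present the fold change as a comparison of top expressers, beside the fraction expressing and unselected activity. It is not a population average, and it misses clones making RNA without functional protein.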